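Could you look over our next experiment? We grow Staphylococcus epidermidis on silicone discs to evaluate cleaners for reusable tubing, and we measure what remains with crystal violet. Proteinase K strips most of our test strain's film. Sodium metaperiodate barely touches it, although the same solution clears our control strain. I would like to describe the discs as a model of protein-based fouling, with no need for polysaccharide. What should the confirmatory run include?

Above all, include dispersin B, which cuts the polysaccharide poly-N-acetylglucosamine (PNAG). An S. epidermidis film can need PNAG and still survive periodate, likely because opening sugar rings leaves the chain connected. Clearing another strain cannot exclude that, and your protease result would also fit a film that needs both PNAG and protein.

Divide replicate washed discs among dispersin B at 20 µg/ml for 30 minutes at 30°C, your two existing treatments, and a matched buffer for each. Include known PNAG-dependent and PNAG-independent strains. Subtract the staining of sterile silicone, compute percentage removal as 100 × (1 − treated/control), and compare it with the scatter between discs. Check production with an anti-PNAG dot blot.

If both enzymes strip the film, describe your model as mixed. Your proposed description holds if only proteinase K works and the blot is negative.

Periodate resistance appears in some labs and not others, and experience in plates may not transfer to silicone. This run checks your conditions: a blot-positive film that resists periodate but detaches with dispersin B shows that periodate misled you.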